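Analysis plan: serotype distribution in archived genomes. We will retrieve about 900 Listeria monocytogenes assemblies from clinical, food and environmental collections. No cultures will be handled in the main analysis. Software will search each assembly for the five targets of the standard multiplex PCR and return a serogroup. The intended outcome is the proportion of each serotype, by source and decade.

The software's output will be stored as a profile only. Serotype 4b strains of sequence type (ST) 782 and some 1/2a strains have the marker content expected of 1/2b, so a computer search misreads them just as a gel does.

Every genome with a 1/2b profile will be clustered with references of known serotype by core-genome multilocus sequence typing, and its serotype assigned from that placement. Profiles within established 1/2b clones, such as ST5, will stand. We will apply no blanket adjustment, since the proportion misread is not established.

Is this sure to work? For the known problem strains, it does correct the error, and it agrees with O and H serology. It cannot promise an answer for a genome with no close serotyped reference, and for those we will request serology from the holding laboratory. Seven-locus typing should flag the known clones, but it is unproven as a separate screen and will not be substituted.

Anything unresolved will be tabulated as "1/2b PCR profile, serotype unconfirmed" and excluded from the 1/2b count.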